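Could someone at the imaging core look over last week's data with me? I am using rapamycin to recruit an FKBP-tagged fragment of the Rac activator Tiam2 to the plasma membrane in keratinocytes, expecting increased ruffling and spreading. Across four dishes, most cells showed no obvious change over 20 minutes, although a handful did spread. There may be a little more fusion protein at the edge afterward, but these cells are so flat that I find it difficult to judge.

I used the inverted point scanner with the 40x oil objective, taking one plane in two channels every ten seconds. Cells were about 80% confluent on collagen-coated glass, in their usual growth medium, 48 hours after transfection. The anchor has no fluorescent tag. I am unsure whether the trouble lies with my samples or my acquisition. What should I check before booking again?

Yes, bring the raw files to the core. My best bet is that many cells have too little anchor, which you can't see without a tag, but first establish whether recruitment happened.

1. In the existing movies, measure background-corrected fusion intensity in thick cytoplasm beside the nucleus. A drop within a couple of minutes of addition suggests recruitment and is easier to see than a rim. Compare the spreading cells with the rest.
2. If only the responders show a drop, use a fluorescent anchor at about three parts to one part Tiam2 DNA. If none do, also try fresh rapamycin at 100 nM final, prediluted in warm medium.
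3. If recruitment occurred without spreading, the cells probably lack room or already have high Rac activity. Plate at 30 to 40% confluence, withdraw serum and growth supplements for a few hours, and image modest expressers at about 24 hours. Check whether your responders had free edges.
4. Your objective and timing are fine, but one plane through a flat cell barely separates membrane from cytoplasm. Add z-stacks before and after, hold focus and measure cell area. TIRF is a good fallback.

For the next booking, bring a DMSO dish and one with fluorescent FKBP alone plus anchor. Finish with 50 ng/ml EGF to confirm that the starved cells can ruffle.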